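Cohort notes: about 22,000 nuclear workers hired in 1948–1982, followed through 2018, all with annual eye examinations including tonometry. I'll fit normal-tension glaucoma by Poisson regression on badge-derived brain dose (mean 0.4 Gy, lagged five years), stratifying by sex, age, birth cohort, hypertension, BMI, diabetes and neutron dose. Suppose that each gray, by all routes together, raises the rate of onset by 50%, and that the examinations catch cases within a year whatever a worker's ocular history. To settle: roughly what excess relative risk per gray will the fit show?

Poisson regression compares onset rates per person-year across doses within each stratum. In the linear model, rate = baseline × (1 + βD), so β is the excess relative risk per gray. Annual examinations date onset closely compared with decades of follow-up, and because detection does not depend on ocular history, radiation cataracts won't create a dose-related difference in case finding.

Stratifying removes any part of the effect that passes through the stratifying variables. The assumed 50% covers all routes, so could conditioning on hypertension or diabetes take away much of it? That would require radiation to raise their prevalence substantially and those conditions to be strong causes of normal-tension glaucoma. Both links are modest. As a rough illustration, suppose one gray raises hypertension prevalence from 40% to 45%, and hypertension multiplies the glaucoma rate by 1.5. The average rate then moves from 1.20 to 1.225 times the normotensive rate, an increase of about 2%. Removing that leaves 1.50/1.02, or about 1.47. Routes through diabetes or BMI should be smaller still.

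A shift of a few hundredths is well within the sampling error, which could be roughly ±0.3–0.5 for a 95% interval if there are a few hundred cases or fewer. I'll keep the stratification.

The fit should show an excess relative risk of about 0.5 per gray, corresponding to a rate about 20% higher at the mean dose of 0.4 Gy than at zero dose.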